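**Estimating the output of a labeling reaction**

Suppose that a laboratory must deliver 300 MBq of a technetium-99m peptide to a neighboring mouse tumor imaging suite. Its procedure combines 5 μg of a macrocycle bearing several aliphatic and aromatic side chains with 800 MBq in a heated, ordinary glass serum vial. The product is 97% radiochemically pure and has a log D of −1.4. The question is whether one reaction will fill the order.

Purity alone suggests ample supply, yet the provisional answer is no. Even hydrophilic complexes can cling to glass through hydrophobic side chains, so at this mass one should budget on withdrawing under 160 MBq. Use silanized vials and compare 5, 15 and 30 μg against an untreated control. Because neither the loss nor the improvement is well established, measure each recovery by dividing decay-corrected withdrawn activity by initial activity. Choose among the masses that recover well by biodistribution, since an intermediate molar activity can give better tumor uptake than the highest.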